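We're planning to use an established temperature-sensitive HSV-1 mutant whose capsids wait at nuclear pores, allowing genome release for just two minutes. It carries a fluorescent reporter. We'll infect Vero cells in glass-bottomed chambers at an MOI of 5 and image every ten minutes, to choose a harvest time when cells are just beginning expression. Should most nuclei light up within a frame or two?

That prediction transfers the precision of a gate to something that happens beyond it. Total waiting time includes the delays on both sides of any gate. If the later ones vary substantially, eliminating the earlier variation makes surprisingly little difference.

Your gate controls genome delivery, leaving everything needed to express that genome still to come. Expect the middle half of nuclei to turn on across roughly 45 minutes, only modestly better than with ordinary cold binding. Events inside the nucleus are probably responsible for much of this. Your harvest would contain silent cells alongside others well into expression, and you might wrongly blame a leaky mutant.

Since synchronized nuclear entry won't give synchronized expression, I would use an ordinary reporter strain and adjust its conditions. Bind at an MOI of about 20 for an hour at 4°C, which reduces the lead of the earliest cells over the median. Wash with cold PBS, add one volume of ice-cold medium and immediately four at 42°C, then maintain 39°C. This temperature gives the greatest narrowing, with median onset remaining near 160 minutes. Before settling on a harvest, check a native viral gene at both 37°C and 39°C, with matched mocks, because the evidence mainly concerns a heat-responsive promoter.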